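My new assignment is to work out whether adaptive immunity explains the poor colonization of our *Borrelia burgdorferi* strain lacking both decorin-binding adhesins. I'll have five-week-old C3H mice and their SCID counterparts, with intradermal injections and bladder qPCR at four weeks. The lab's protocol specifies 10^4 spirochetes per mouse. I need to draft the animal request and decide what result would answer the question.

The obvious move is to use 10^4 throughout and blame adaptive immunity if the SCID burdens match. But this mutant can look healthy in SCID mice at that dose and still struggle at 10^3. The evidence is sketchy, so I want to see for myself.

I'll first request small SCID groups for each strain at each dose, looking for dependable parent infection and a clear mutant shortfall. If both doses show that, both hosts get 10^4. If only 10^3 does, both get 10^3. If neither does, I'll approach the parent's infectious threshold before concluding anything.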